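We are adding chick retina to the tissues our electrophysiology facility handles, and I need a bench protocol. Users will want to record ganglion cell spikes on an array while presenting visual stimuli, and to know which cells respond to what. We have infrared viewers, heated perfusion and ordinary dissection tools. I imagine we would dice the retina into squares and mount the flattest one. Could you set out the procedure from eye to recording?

Build your protocol around the final cut and the transfer. Practical experience with chick retina is that corners tend to set off spreading depression, which moves a few millimetres each minute and can shut down light responses over a small piece. Your users could mistake that for cells ignoring their stimuli. Slight mechanical injury triggers these waves, and corners may be susceptible either from their geometry or from the cutting and handling they receive.

1. Prepare oxygenated Ringer with an extra 0.4 mM MgSO4 on top of the base 2 mM, and dissect in it under infrared light.
2. Open the eye, halve it and clear out the vitreous.
3. Take about 4 × 4 mm from the central dorsal region, staying away from the pecten, optic disc and area centralis. This slab may be square.
4. Spread it on filter paper with the ganglion cells facing down, and blot briefly from beneath.
5. Strip off the sclera, choroid and pigment epithelium. Return the retina to the fluid and release it.
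6. Cut the recording piece 2–3 mm across, **leaving no corner unrounded**. As precautions, sacrifice folded areas and draw the orientation instead of cutting a notch.
7. **Move it on a spoon**, steering gently with forceps, and **remove any forceps damage** in the chamber.
8. Brush it onto the electrodes, ganglion cells down. Wick the fluid off and replace the Ringer immediately when the tissue meets air.
9. Give it about 30 minutes to attach, and perfuse with normal Ringer at 37 °C.

Good pieces should respond for several hours. That describes the complete procedure in dorsal retina from male Shaver Brown chicks up to two weeks old, so check it when users bring other material. Rounding has not been shown to be better in isolation.

Issue this as your standard protocol, and require users to watch for a spreading milky front and establish stable flash responses before calling any cell unresponsive.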